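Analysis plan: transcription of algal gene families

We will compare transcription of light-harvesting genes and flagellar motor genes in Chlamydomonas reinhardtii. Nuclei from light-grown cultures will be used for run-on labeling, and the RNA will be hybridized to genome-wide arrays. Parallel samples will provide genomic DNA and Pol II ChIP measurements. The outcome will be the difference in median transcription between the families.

We will first plot log2 z-scores of DNA-normalized run-on and ChIP against ORF length within each probe design. On budding yeast macroarrays, run-on declines more steeply than ChIP despite DNA normalization, confounding gene comparisons. For this alga that remains an open possibility, and matching trends will need no adjustment.

If run-on falls faster, we will fit lowess curves per assay and design (initial span 20%), subtract the run-on-minus-ChIP curve difference from each run-on score, and report the family comparison both with and without that subtraction.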